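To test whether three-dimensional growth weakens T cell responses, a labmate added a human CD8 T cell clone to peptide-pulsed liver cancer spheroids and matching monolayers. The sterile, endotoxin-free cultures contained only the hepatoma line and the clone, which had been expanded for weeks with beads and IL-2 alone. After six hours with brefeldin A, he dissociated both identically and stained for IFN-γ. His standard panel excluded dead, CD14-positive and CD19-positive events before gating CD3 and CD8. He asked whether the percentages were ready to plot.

His gating is sound, and he can plot the percentages. Excluding CD14 becomes a problem when CD8 T cells have been in contact with myeloid cells, as they have in human liver or in cultures containing monocytes. Some then display borrowed CD14. In liver these are particularly good cytokine producers, so discarding them lowers the measured response.

Although a dissociated spheroid resembles a tumour digest, these wells held just a hepatoma line and a clone grown without feeder cells. There were no myeloid cells to donate CD14 and no bacterial products to encourage its appearance. There is therefore no reason to expect the exclusion gate to take responders from either condition. He should compare spheroids with monolayers using identical gates and his usual controls without peptide.

A move to patient liver tissue would call for CD14 on its own detector, read within the CD8 gate. Reports of how many cells carry it there are inconsistent, so he would need to check his own digests at that stage.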